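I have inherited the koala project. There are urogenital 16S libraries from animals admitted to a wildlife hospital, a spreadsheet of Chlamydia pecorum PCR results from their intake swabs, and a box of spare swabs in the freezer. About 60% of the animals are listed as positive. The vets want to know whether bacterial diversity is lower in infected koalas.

Can I just group by the spreadsheet? First I should estimate how many negatives are infected: p(1−Se)/[p(1−Se)+(1−p)Sp]. Taking prevalence p as 0.6 and specificity Sp as 1, I get 7% if sensitivity Se is 0.95, and 13% if it is 0.90. That could blur the comparison.

So I'll make sure my database recognizes C. pecorum and search all the libraries. If negatives have reads, I'll be tempted to blame cross-talk, since PCR needs so few copies. But the PCR saw a different swab, which may have picked up nothing.

For those animals I'll extract the spares separately and run species-specific qPCR in replicate, alongside blanks and koalas negative both ways. If those controls amplify about as often, I have confirmed nothing. I'll also check whether reads track heavily infected plate neighbors. The evidence for this approach is slim and comes from women, so I can't borrow a confirmation rate.

Confirmed animals move to the infected group, and positives without reads stay there. Then I'll compare diversity under both old and corrected labels.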